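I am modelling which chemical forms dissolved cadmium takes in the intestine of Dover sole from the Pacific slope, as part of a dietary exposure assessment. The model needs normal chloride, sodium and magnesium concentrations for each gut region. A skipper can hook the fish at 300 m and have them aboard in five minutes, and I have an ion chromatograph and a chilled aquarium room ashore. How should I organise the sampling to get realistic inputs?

Most people would dissect at the rail, but the fluid may already be altered by then. Towing a fish upward apparently pushes seawater into its intestine, inflating anterior chloride, sodium and osmolality while lowering magnesium. Your model would inherit a false regional gradient.

Instead, move most fish immediately into aerated seawater at seabed temperature and let them recover. Collect fluid on several dates from about nine days onward, each after four unfed, undisturbed days. The time needed is uncertain, so use values only once they stabilise. Dissect a few aboard solely to gauge the disturbance from capture.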